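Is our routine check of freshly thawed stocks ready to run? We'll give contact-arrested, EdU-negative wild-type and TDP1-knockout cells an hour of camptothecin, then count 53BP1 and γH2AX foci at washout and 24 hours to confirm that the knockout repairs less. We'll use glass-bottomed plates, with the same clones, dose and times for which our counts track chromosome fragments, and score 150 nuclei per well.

Most people would ask about replication producing background foci, but your cells aren't making DNA. I would look harder at the use of two readouts that depend on one response, since whatever escapes that response escapes both. In yeast toxin tests, clearing, death stains and colony counts all register harm to growth or survival, and so jointly overlook cells that merely change shape.

Your markers can likewise vanish together from a mutant whose DNA is still broken, making it look better at repair than it is. For that to mislead you, one of your genotypes would have to lose its foci out of step with its breaks. However, counts in both clones already follow physical breakage under these very conditions, and you are adding no new variant. Run the check as written, and compare the stocks by their foci.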